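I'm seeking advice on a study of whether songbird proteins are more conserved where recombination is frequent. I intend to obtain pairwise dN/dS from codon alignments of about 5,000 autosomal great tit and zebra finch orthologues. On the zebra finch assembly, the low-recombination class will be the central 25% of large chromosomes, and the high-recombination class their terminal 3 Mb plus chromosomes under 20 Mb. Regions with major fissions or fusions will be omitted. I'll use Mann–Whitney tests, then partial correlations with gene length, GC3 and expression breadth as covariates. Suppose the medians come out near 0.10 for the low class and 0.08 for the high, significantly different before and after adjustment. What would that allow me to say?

Let's start with whether position can stand in for recombination. Small chromosomes need at least one crossover despite their length, and large zebra finch chromosomes concentrate crossovers strongly near their ends. We are therefore comparing regions with a severalfold or greater contrast. Some genes will be misclassified, including through inversions, but that mostly pulls the medians together. To manufacture a gap, our cutoffs would have to select for something else affecting protein evolution, and we have adjusted for the main candidates.

Next we look at the denominator. High-recombination regions tend to be GC-rich and have higher dS, so a rise of about 25% in dS alone could turn 0.10 into 0.08. However, a higher mutation rate should raise dN too, leaving the ratio similar. Biased gene conversion is less tidy, but persistence after GC3 adjustment makes it unlikely to be the whole explanation. We can report dN and dS separately to show this.

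So we can say that genes in regions expected to recombine frequently have roughly 20% lower median dN/dS, and that the association survives adjustment for length, GC3 and expression breadth. That supports greater protein conservation there and fits more efficient purifying selection, while remaining an association based on a sound positional proxy.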